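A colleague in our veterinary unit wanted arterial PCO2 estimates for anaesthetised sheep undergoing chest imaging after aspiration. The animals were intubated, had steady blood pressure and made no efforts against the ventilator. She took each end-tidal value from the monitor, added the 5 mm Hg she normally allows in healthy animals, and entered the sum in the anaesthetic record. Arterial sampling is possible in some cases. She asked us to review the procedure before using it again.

The weak point is the borrowed offset. Injured lungs tend to have larger, more variable gaps, so her sums could conceal hypercapnia.

In passive human adults, a long inspiratory pause followed by a slow breath out abolishes the average gap, even with moderate lung injury. The result sits about 1–2 mm Hg above arterial. She should therefore avoid assuming that dead space imposes an unchangeable dilution. However, human evidence is modest, and those figures cannot be presumed to apply to sheep.

With the attending anaesthetist's approval, she can test it in stable animals that tolerate a pause. She should note the usual end-tidal value and draw arterial blood. Next, she should set 10 breaths per minute at 1:2, leave oxygen alone, and hold end-inspiration for 10 seconds. She should read the end of the first 4-second exhalation, reject traces showing effort or no plateau, and restore ventilation without immediately repeating.

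For each approach, she should calculate bias ±1.96 standard deviations against blood, accounting for repeated sampling. Severely affected animals, and any needing precise control, still require blood gases.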